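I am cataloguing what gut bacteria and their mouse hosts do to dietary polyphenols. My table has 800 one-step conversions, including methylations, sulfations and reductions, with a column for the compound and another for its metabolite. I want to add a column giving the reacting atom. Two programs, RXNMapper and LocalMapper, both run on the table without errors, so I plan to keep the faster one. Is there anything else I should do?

Speed should not decide this. Your table omits the methyl and sulfate donors, and RXNMapper can map a polyphenol's own atoms into the added group. This is probably why it yields roughly triple the partly correct labels of plain maximum common substructure (MCS) alignment. LocalMapper is about level with MCS, so use either of those, with MCS as the default.

Standardise charges and tautomers before aligning. When the metabolite contains the whole substrate plus a new group, label the atom gaining a neighbour. For simple losses, label the departing carbon, or a departing heteroatom's retained neighbour, but use the carbonyl carbon for carboxylic ester hydrolysis. For unchanged skeletons, label hydrogen or charge differences. Review the rest manually, and include symmetry-equivalent atoms throughout.

The ranking has little independent confirmation, so label about 140 random conversions by hand. Count exact, partial and neighbour-only matches separately, and search the partial ones for original atoms placed in added groups. If you accept any overlap as correct, you could pick the worse program.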